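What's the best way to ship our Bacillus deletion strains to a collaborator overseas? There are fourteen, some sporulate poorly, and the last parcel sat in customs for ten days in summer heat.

Freeze-dried cultures are safest, since they need no cold chain and suit poor sporulators. Use 10% skimmed milk and seal under vacuum. Without a freeze-dryer, I would split the set:

1. Dry good sporulators onto sterile filter discs from well-sporulated cultures, and seal individually with desiccant.
2. Send poor sporulators as fresh LB agar slants in insulated screw-cap tubes, first testing spares for two weeks at 37 to 40 degrees.
3. For any that die, send glycerol stocks with a courier that replenishes dry ice in customs. For transformable strains with marked deletions, genomic DNA is a good backup.

Triple-pack duplicates and ship on a Monday. Have your biosafety office confirm the GMO classification and the recipient's broker approve permits beforehand. Ask your collaborator to streak, freeze and PCR-check everything on arrival.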